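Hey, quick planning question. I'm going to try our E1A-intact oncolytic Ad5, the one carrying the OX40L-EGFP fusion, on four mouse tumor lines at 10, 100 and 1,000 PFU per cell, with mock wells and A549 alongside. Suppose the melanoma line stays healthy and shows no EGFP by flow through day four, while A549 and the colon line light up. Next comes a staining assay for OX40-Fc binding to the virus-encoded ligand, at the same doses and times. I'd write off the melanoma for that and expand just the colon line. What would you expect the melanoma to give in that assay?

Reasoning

Since the ligand and EGFP are one polypeptide, no EGFP should mean little or no virus-encoded OX40L. Healthy cells alone wouldn't tell you that, because mouse cells often express adenoviral transgenes while producing very little new virus. So the question is whether the melanoma could make the fusion and still look dark.

Pigment or autofluorescence could obscure a weak signal, and a bright OX40-Fc stain may be more sensitive than EGFP. But you have the line's own mock wells and a hundredfold dose range reaching 1,000 PFU per cell, so I'd expect anything hidden to be a trace. Following the cultures through day four makes slow expression unlikely, and their health argues against expressing cells having died before you counted them.

Are the positive controls a fair comparison? A549 is human and highly permissive, so it mostly shows that the stock works. The colon line adds that the cassette can be expressed and the fusion can fluoresce in mouse cells. Equal PFU still needn't mean equal delivery, and the melanoma might have little CAR or restrict viral transcription. Either would remove ligand and fluorescence together, though, and you're keeping the same virus, doses and times.

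The stain does differ in what it can see, since OX40-Fc could bind endogenous OX40L or stick through its Fc portion. That should largely appear in mock cells too, and it wouldn't be the virus-encoded ligand you're after.

I'd therefore expect, with fairly high confidence, that the melanoma will give OX40-Fc binding at about its mock level at every dose. Leave it out of this assay and expand the colon line.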